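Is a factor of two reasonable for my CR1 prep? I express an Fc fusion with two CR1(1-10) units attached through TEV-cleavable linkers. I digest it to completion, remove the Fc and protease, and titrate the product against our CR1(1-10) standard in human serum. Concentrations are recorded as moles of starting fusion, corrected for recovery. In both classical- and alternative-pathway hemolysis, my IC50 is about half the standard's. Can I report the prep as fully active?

The usual approach is to count CR1 units and expect proportional potency, and its flaw appears when two units remain on one molecule. An intact bivalent antibody fusion can be about 6 to 12 times as potent as the monomer in the alternative pathway, probably because one bound unit holds its partner near another C3b. Classical potency stays near twofold. For such a protein, a ratio of two in both assays would prompt a check for clipping.

Your digestion, however, separates the units before they reach the serum. Each mole of starting fusion supplies two moles of free monomer, with no tether between them, so counting is right here.

For each pathway, calculate R = IC50(standard) / IC50(prep), using curves from the same plate and serum dilution. Then divide by two to get activity per released unit. Your R of about 2 gives about 1 in both pathways, as it should. Report the prep as matching the standard within assay precision, and label the tube with its molar concentration of free CR1(1-10).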